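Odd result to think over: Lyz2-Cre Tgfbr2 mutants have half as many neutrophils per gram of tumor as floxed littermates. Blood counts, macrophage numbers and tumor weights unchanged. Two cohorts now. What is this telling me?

My best bet is that myeloid TGF-beta signaling helps neutrophils enter or persist in these tumors. Two cohorts make chance unlikely, and normal blood counts argue against a supply problem. Unchanged weights suggest growth tolerates losing half of them, at least at this stage.

Lyz2-Cre also deletes in macrophages, which could be normal in number but making less CXCL1 or CXCL2. Inside tumors it may target macrophages better than neutrophils, which would favor this indirect route, though that varies and needs checking in your model. Alternatively, the neutrophils themselves may migrate poorly or die sooner. Systemic TGF-beta blockade can increase tumor neutrophils, so the direction deserves a check.

First, stain existing sections for Ly6G, scoring viable and necrotic areas separately. Equal counts would point to mutant cells being lost during digestion or gating. If the deficit holds, measure tumor CXCL1 and CXCL2, blood neutrophil CXCR2, and cleaved caspase-3 in tumor neutrophils. Confirm Tgfbr2 deletion in both populations sorted from the tumor, since blood alone may overstate it. Include Cre-only mice, since floxed littermates don't control for Cre or the lost Lyz2 copy.

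The deciding experiment is a 50:50 chimera of congenically marked mutant and control marrow, comparing the neutrophil ratio in tumor with that in blood. Selective loss of mutants means an intrinsic defect, while matching ratios point to their environment. If chimeras are impractical, Mrp8-Cre gives more neutrophil-restricted deletion.

Save RNA from the sorted cells too, because the remaining neutrophils may behave differently.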